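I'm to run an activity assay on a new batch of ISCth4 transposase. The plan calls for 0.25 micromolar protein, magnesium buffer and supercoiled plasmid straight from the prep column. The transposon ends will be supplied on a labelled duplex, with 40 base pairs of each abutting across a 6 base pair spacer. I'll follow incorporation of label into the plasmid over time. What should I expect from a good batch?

Supercoiled plasmid with this enzyme makes me pause, because a substrate form that suits one step can fail at another. When ISCth4 must join its ends, supercoiled donor gives no detectable junction, possibly because bending is hindered, and the donor needs cutting beforehand.

That difficulty arises only if the reaction has to make a junction from ends on the plasmid. My duplex already is a junction. The plasmid is the target, and integration into supercoiled targets is much faster than into linear ones.

So I expect a good batch to put increasing amounts of label into the plasmid. I'll use the DNA as it comes off the column, keep the protein at 0.25 micromolar and run the time course as written.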